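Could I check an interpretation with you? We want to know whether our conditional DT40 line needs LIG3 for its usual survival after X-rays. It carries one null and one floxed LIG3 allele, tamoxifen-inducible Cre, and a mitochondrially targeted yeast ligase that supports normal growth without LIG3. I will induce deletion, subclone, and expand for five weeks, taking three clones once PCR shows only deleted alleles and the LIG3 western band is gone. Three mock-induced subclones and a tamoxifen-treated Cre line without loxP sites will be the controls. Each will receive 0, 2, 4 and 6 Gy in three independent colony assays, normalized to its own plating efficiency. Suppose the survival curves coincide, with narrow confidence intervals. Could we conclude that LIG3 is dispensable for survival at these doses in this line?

A negative result like this depends on the protein really being gone. A blank western can conceal a few percent of the normal level, and because these doses make only thousands of strand breaks per cell, a small pool of ligase working repeatedly might repair them all. That would be a serious worry a few days after tamoxifen. Your clones, though, grow from single cells for five weeks, and DT40 cells divide about twice a day. Even a million starting molecules are diluted below one per cell after twenty divisions, and you will have around seventy. With only deleted alleles remaining, there is no source of more.

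Could undeleted cells be supplying the colonies? A contaminating population too rare for PCR to detect could at most add a resistant tail at high doses, and could not plausibly reproduce the whole control curve. Your line without loxP sites covers the effects of tamoxifen and Cre, normalizing to plating efficiency handles differences in baseline growth, and three clones make a lucky suppressor unlikely. The dose range should also kill enough DT40 cells to expose a meaningful change in sensitivity, particularly with narrow intervals.

Something else must be sealing the breaks, most likely LIG1 and LIG4. The cells might have adjusted their use of those enzymes over five weeks, and you have not excluded a little yeast ligase reaching the nucleus. Those possibilities would matter if you claimed that LIG3 normally plays no part in repair, or that sudden loss would be harmless in unmodified cells. But you are asking whether this line, which includes the yeast ligase, can achieve its usual survival without LIG3, and substitution by another enzyme is compatible with that answer.

So yes, I would be confident in that reading and would run the experiment as designed. If the curves coincide, you can conclude that LIG3 is dispensable for clonogenic survival at 2 to 6 Gy in this mitochondrially rescued line, with your confidence intervals showing how small a difference could have escaped you.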